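Whatever must be shared goes less far as its users increase. The transporter OCT1, for example, can export a drug from cells more slowly when a second substrate is supplied outside. The newcomer possibly builds up inside and ties up the transporter that the drug needs.

Our proteomics users meet this when they fill a search database with low-confidence peptide predictions. Each spectrum gets one winning assignment, and wrong sequences of the right mass can take it from the true peptide. A larger database then yields fewer correct answers.

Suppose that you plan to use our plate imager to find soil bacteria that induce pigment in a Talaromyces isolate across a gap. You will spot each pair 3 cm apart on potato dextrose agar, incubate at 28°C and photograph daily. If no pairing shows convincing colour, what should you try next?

Your responder can grow abundantly while its stimulus comes from one small spot, and that risks leaving every cell below the dose it needs. Hyphae would be contending for inducer as substrates may for a transporter, or sequences do for a spectrum. You could discard active bacteria.

We suspect this because Aspergillus nidulans shows induced pigment clearly when sparse and barely when dense, possibly through underdosing. Your isolate needs its own test, and switching to ordinary minimal medium may not thin it enough.

Repeat a few pairings on salts agar with no added carbon or nitrogen. Feed each organism from a separate 15 mm plug of suitable medium, and vary the gap. Confirm on fungus-only plates that your isolate spreads from its plug without starvation turning on pigment. Then look for colour confined to the thin growth facing the bacterium, before contact.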